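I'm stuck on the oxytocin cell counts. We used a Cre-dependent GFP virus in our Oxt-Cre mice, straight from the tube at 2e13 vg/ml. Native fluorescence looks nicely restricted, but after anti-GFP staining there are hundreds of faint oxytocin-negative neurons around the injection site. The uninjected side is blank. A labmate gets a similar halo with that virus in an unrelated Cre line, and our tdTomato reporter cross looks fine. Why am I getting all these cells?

Most likely the virus is expressing a little GFP without Cre, and the antibody is amplifying it into view. Cre-dependent AAV preps usually contain a small fraction of genomes that recombined during production, and unflipped genomes can leak too. At 2e13 vg/ml, that adds up. The same halo in an unrelated line and your clean reporter cross both point to the virus, while the blank side argues against antibody background.

Here is what I'd do next:

1. Inject two or three Cre-negative littermates with the same lot and volume, then use the same survival time and staining. A halo there confirms leak. If they're blank, consider low-level Cre expression that the high viral copy number is revealing.

2. In parallel, try 1:4, 1:10 and 1:20 dilutions in Oxt-Cre mice, giving 5e12, 2e12 and 1e12 vg/ml. Dilute on the day in sterile PBS, ideally with 0.001% Pluronic F-68 to limit sticking. Keep the volume constant, wait three weeks, and choose the lowest dose that still labels most oxytocin neurons. I'd bet on about 2e12.

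3. If the halo persists, change the lot or use a low-leak design with the start codon outside the lox sites. Test it in Cre-negative mice first.

Your existing tissue is probably still usable. Count native GFP against oxytocin staining in spare sections, or set an intensity threshold from the identically processed Cre-negative brains and apply it blind to every animal. Report the threshold, the fraction of GFP cells that are oxytocin-positive, and the fraction of oxytocin cells that are GFP-positive. In future, put anti-GFP in far-red so that native fluorescence stays separately visible in the same section.

This much leak matters little for counting bright cells, but titrate afresh before delivering Flp, TVA or a toxin, where trace expression can be enough to have an effect.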